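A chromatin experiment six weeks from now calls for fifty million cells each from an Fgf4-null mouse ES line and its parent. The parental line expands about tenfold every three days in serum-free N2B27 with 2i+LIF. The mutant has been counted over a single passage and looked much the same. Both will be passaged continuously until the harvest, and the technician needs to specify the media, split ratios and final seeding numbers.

Begin with how a harvest arises. A culture seeded with S cells and doubling every T hours contains H = S × 2^(t/T) cells after t hours. Its fold expansion is F = H/S, which gives T = t × ln(2)/ln(F). Successive passages multiply, so a steady F produces S × F^k cells after k passages.

Using the parental F for the mutant assumes that losing FGF4 has no effect once MEK is inhibited. That assumption can fail. Fgf4-null cells can slow severely during long-term serum-free culture in 2i+LIF, for reasons still unknown, and one normal passage cannot exclude a later decline. The error also compounds. If F were 3 instead of 10, two passages would deliver only 9% of the planned harvest. The procedure follows from this.

1. Protect F from the outset by growing the mutant on fibronectin in 2i+LIF with 10% fetal bovine serum. Retain 1 µM PD0325901, 3 µM CHIR99021 and 10 ng/ml LIF. The parent can continue without serum.

2. Measure F anyway, since recovery may be incomplete. A 1:R split changes density by F/R per passage, so R must not exceed F.

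3. Rearrange the yield equation to S = N/F^k, using recent counts. For fifty million cells after two passages at a hypothetical F of 5, seed at least two million.

4. Withdraw serum at least one day before harvest, because its signals can mask the cells' own. For a close comparison, consider giving a parental culture the same exposure.

5. If serum is prohibited in the experimental cultures, budget for a much smaller F, denser splits and longer intervals. Freeze stocks early, minimize the serum-free period and keep a separate reserve in serum. Recombinant FGF4 would need testing as a substitute.

The size and onset of the decline are uncertain, as the observation comes from one laboratory and one parental background. Sum log2(F) over passages and plot it against time for both lines. If the mutant's curve flattens, grow sister cultures with and without serum, preferably from independent clones, before calling the clone defective.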